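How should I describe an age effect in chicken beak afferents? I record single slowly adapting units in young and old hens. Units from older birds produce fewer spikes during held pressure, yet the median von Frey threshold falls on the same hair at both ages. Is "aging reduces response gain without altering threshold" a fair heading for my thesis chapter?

Your data do not yet support that heading. Each hair is typically 1.5 to 2.5 times stronger than the last, and every threshold within that gap receives the same value. A hidden rise could itself account for the lower spike counts.

To find out, put a feedback-controlled stimulator on each unit's most responsive point, increase force steadily, and record the force at the first evoked spike. Try 0 to 100 mN across 10 seconds, go slower if pilot units fire at once, and then hold tip and speed constant across ages. Enter units that never fire as above range.

Report the age difference with a confidence interval. "Without altering threshold" requires an interval that excludes any important change. "Reduces gain" needs slopes that still differ when held-pressure firing is plotted against force above each unit's threshold. The ramp's superiority is inferred rather than demonstrated, which you can address by testing units both ways.

If recording is finished, compare the lowest effective pressure steps as a rough check. Write that firing declined, hairs detected no shift, and a threshold effect is unresolved.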